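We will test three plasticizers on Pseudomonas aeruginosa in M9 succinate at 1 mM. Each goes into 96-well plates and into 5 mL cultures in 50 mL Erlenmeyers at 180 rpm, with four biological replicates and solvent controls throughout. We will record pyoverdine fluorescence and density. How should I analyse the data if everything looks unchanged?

A row of matching negatives makes me ask whether one fault could produce them all. That requires a vulnerable step common to every test. In pyoverdine screens it can be the vessel: microplates can hide inhibition across different media, possibly because oxygen already limits the controls.

Your compounds, however, will all be tested in shaken flasks filled to one-tenth as well. A limitation peculiar to wells cannot explain a negative there, so agreement would be informative and the ordinary analysis applies.

Divide blank-corrected fluorescence by density. Within each format, divide the treated value by its solvent control and calculate a confidence interval across biological replicates. Decide beforehand how large a change would matter. If both intervals exclude it, report no substantial effect at 1 mM, naming the strain, medium and vessels.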